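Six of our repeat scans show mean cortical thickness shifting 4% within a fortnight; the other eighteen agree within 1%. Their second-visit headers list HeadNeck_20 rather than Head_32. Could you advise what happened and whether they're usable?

Those six were almost certainly rescanned with the 20-channel head and neck coil instead of the 32-channel head coil. Coils differ in noise and intensity profile, which shifts the estimated cortical boundaries. A real 4% change in a fortnight is implausible, and your other eighteen show normal repeatability.

To confirm, check that all six shift in the same direction and that the eighteen kept the same coil. Compare Prescan Normalize, acceleration, voxel size, TR, TI and distortion correction too, since a different coil can mean a different saved protocol. If the scanner saved both normalised and unnormalised images, use the same type at each visit. Inspect for motion and surface errors as well.

The first visits remain usable, but I'd exclude the six pairs from your main thickness change or reliability analysis. The best fix is to rescan them soon with Head_32 and the original protocol. Failing that, report the eighteen, with all 24 as a sensitivity analysis. N4 bias correction and longitudinal processing, applied to everyone, may shrink the gap without removing it. A coil covariate is reasonable if you must keep them, but six scans are too few for dependable ComBat harmonisation.

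Add the coil to your booking and console checklists, as it's easily left on from the previous session.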